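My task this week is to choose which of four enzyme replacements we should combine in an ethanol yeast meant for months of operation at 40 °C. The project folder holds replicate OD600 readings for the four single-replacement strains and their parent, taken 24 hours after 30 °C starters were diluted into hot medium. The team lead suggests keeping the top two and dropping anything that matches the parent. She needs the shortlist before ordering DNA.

The shortlist can only be as good as the ranking, and this ranking describes the first hot day of a process that will last months. A helpful replacement can match the parent for a day or two, possibly because components made at 30 °C are still doing the work. I could end up discarding our best candidate, so I will ask to hold the order for a little over a week.

All four strains and the parent will go forward, with five colony-derived lineages apiece in YPD at 40 °C. At each 24-hour mark, I will log OD600 and reseed at 0.1, using an inoculum of 0.1 × final volume / measured OD600. I will allow seven rounds, or more if densities keep shifting. Little is known about how the delay varies between modifications, so I will inspect each strain's trend.

With growth settled, I will take each lineage's average over the last three rounds and compare candidates with the parent by two-sided Welch's t-tests, allowing for four comparisons. Replacements with a consistent late advantage make the shortlist, and the combined strain will then need the same test.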